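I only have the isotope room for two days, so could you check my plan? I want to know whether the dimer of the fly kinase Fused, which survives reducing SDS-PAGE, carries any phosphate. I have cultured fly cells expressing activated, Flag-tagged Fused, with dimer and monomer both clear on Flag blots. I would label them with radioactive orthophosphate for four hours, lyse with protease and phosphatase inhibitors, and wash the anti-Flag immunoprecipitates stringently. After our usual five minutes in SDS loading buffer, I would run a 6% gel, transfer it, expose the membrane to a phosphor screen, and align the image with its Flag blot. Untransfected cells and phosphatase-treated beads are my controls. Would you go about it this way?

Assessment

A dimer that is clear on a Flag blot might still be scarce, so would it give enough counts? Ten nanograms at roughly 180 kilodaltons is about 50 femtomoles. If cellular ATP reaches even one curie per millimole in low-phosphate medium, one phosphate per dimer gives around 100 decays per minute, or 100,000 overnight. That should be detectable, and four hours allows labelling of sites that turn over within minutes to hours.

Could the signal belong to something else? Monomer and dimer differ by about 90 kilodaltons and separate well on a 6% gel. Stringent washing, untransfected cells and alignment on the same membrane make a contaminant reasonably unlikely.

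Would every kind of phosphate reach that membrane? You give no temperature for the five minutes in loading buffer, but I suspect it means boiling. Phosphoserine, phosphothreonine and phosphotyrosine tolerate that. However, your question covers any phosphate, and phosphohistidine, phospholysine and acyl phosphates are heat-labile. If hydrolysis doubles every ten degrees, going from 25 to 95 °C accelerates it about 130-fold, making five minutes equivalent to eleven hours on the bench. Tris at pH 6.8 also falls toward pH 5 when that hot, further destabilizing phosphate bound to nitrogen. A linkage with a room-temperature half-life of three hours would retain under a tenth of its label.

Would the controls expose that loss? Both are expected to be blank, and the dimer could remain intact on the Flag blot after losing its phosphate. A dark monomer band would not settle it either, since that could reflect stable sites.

But is there any reason to expect such a linkage here? Fused is a serine/threonine kinase, and activation of such enzymes ordinarily involves the stable phosphate esters. Nothing you describe points to anything else. That possibility would limit how you word a blank result, but it hardly justifies halving your counts for an elution you have never tried.

What about the dimer's resistance to SDS, which suggests that some structure survives? A phosphate buried between subunits could be out of an antibody's reach. Your signal comes from radioactive decay, however, and the beta particles pass readily through a protein, so buried and exposed phosphates count equally. The only epitope you need is Flag, which you already see in the dimer. The phosphatase does need access, so any label that resists it would not automatically be background.

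Yes, I would run it as you describe, with the dimer intact and your usual five minutes in loading buffer. I am fairly confident that it will answer your question within the two days.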